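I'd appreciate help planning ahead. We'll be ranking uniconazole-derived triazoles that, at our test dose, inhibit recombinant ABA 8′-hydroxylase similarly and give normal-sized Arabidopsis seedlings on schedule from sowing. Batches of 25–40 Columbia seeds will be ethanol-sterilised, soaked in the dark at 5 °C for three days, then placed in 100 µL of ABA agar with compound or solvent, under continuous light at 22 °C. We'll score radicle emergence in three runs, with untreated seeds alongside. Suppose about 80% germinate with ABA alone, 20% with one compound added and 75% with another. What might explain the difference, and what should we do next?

With uniconazole derivatives, I would first consider toxicity or residual inhibition of gibberellin synthesis, which your solvent control would not cancel. However, an effect large enough to cut germination from 80% to 20% should also delay or dwarf seedlings, and yours grow normally from sowing at this dose. ABA could expose a slight gibberellin deficit, but that is unlikely to be the main explanation.

The less secure assumption is that equal inhibition of recombinant enzyme means equal inhibition in a seed. There, each compound must cross the seed coverings, escape breakdown and inhibit the relevant isoform, chiefly CYP707A2, which may not be the one you assayed. A severalfold difference in effective exposure is plausible and could readily produce this gap.

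Most likely, the first compound slows ABA breakdown more effectively in seeds, through better uptake, stability or isoform coverage, while 75% is essentially no effect. Advance the first, and run a concentration series of both with and without ABA, scoring germination over time. Then measure compound, ABA and phaseic acid in washed seeds before radicle emergence. I would expect more ABA and less phaseic acid with the first. If internal compound levels are similar, compare their activity against CYP707A2.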